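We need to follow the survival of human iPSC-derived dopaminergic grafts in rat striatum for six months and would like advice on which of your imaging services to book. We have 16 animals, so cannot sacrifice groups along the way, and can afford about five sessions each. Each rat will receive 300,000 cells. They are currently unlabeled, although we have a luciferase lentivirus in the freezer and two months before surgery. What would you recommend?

Book bioluminescence imaging, since it reports living cells and is inexpensive to repeat. I'd scan at weeks 1, 4, 8, 16 and 26, normalizing each rat to its first scan. Give D-luciferin at 150 mg/kg intraperitoneally, shave the head, and image serially for about 30 minutes to catch the peak.

Transduce now, checking that the promoter is EF1α, CAG or ubiquitin C, as CMV often silences. Confirm that expression survives differentiation, and pilot two spare rats if possible, because 300,000 cells beneath a rat skull may be near the detection limit.

If the signal is weak, switch to Akaluc with AkaLumine. Dopamine transporter PET is better for assessing maturation in lesioned rats and needs no label, but costs more. Finish with histological counts using human nuclear antigen, since even good promoters can shut down as grafted cells become neurons, mimicking cell loss. Co-stain for luciferase to see what fraction still expresses it.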